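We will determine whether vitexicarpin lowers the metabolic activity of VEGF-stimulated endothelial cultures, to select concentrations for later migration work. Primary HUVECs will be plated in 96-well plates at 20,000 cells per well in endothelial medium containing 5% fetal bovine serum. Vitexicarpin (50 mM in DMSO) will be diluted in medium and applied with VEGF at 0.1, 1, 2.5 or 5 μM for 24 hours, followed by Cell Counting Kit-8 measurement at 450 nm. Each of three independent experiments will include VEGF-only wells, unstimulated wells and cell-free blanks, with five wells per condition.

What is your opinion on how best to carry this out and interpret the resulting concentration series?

Your treated wells differ from the VEGF-only wells in solvent as well as drug, but 5 μM from a 50 mM stock gives only 0.01% DMSO. That is roughly tenfold below the level routinely tolerated by HUVECs, so it is unlikely to shape the curve, although matching it across wells is easy.

A medium-only blank also would not cancel any colour or direct WST-8 reduction contributed by a flavonoid. However, vitexicarpin absorbs mainly in the ultraviolet, is heavily methoxylated and lacks the catechol group of strong reducers such as quercetin. At 5 μM, its contribution should be tiny beside the signal from 20,000 cells. Adding the top dose to a few of your blanks would confirm that.

Density matters more to interpretation. You will have roughly 60,000 cells per square centimetre, which is near confluence, so the VEGF response over 24 hours may be modest and antiproliferative effects smaller than in sparse cultures. That suits dose selection for a scratch assay, but percentage inhibition of the small VEGF increment would be a noisy measure.

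I would run the series as planned. Let the cells attach overnight, prepare intermediate dilutions in DMSO, and keep serum, supplements and VEGF constant across the stimulated wells, using a base medium without added VEGF. Add 10 μL of CCK-8 per 100 μL and read while colour development is linear, probably at one to two hours. Subtract blanks, express each experiment as a percentage of its VEGF-only mean, and show the unstimulated value alongside. A decline means lower metabolic activity per well, which can reflect fewer cells or less activity per cell, and four doses may not define an IC50. For migration, take forward the highest concentrations that retain roughly 90% of the signal with normal morphology, keeping serum similar and exposure within 24 hours.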